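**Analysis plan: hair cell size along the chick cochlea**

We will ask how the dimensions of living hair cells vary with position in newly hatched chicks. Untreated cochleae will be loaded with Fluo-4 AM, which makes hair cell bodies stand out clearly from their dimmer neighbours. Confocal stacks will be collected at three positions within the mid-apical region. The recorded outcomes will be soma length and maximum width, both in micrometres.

Outline the entire soma, from the apical surface to the basal pole, because both outcomes depend on having the complete cell boundary.

A smaller region is the default when Fluo-4 brightness is used to follow cytosolic Ca2+. In these cells, breaking tip links before loading reduces lower-soma fluorescence by about half. The punctate upper soma appears to stay bright, although that observation is confined to example images and single-cell profiles. Including it could then weaken a measured response. Here the dye serves only to show where the cell ends, and no intensity enters the results. Bright puncta inside the outline do not alter the cell's dimensions, whereas discarding the upper half would make its length wrong.

The analysis will proceed as follows.

1. Load every cochlea with 10 µM Fluo-4 AM for 15 minutes at room temperature, and wash for at least 15 minutes. Use the same saline throughout, since osmotic differences change cell size.
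2. Set the gain so that cell edges are clear and somata are unsaturated. The bundles need not be visible.
3. Collect spatially calibrated stacks that span the full depth of the hair cells, recording each field's position along the cochlea.
4. Reslice each cell along its long axis and trace the whole body, leaving out the bundle. Conceal the field's position from the person tracing.
5. Exclude cells that are cut off by the stack, visibly damaged or inseparable from a neighbour, applying the same rules everywhere.
6. Measure length along the long axis and maximum width perpendicular to it.
7. Average the cells at each position within each bird, and compare positions with the bird as the unit of replication.

These outcomes require no comparison of upper and lower halves and no transduction block. We will use ordinary whole-soma outlines for all size measurements.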